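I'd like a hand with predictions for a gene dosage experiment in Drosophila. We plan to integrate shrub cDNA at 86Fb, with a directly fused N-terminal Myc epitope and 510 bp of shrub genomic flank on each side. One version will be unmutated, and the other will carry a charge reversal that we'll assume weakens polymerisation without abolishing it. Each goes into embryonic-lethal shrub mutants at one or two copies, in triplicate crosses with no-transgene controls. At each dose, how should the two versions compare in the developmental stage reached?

Let's start with what the animal needs. Shrub builds ESCRT-III filaments through electrostatic contacts between subunits. As the maternal supply fades, survival depends on how much working polymer our transgene provides. Weakening a contact raises the concentration needed for assembly, so a second copy should partly compensate.

Could Myc itself spoil rescue? The N-terminus helps engage membranes, and bulky fusions can disrupt ESCRT-III. But Myc is only about ten residues long, and both versions carry it. To erase our comparison, it would have to leave even two unmutated copies nearly inactive, which is unlikely.

We should also allow that a cDNA with short flanks may express less than the native gene. That could plausibly make one unmutated copy insufficient for adulthood. However, both constructs share the flanks and landing site, so this shifts the stages reached without reversing their order.

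We therefore expect no-transgene controls to die as embryos and the unmutated version to support later development than the charge reversal at each dose. With one copy, the mutant should rescue weakly, if at all, while unmutated rescue may be partial. With two, the mutant should progress further, but the unmutated version has the best chance of producing adults. The exact stages must come from the crosses.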